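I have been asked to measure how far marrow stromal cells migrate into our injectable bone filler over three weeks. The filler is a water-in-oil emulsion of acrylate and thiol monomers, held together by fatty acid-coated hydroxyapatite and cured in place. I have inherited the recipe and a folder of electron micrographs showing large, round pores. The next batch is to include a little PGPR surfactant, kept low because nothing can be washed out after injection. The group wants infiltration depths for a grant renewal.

Cells can only migrate if the pores connect, and particles alone tend to give sealed ones. Before I seed anything, I need to settle when the PGPR goes in.

If I blend it with the particles, I may never get a stable emulsion, probably because it alters their wetting. If I stir this small dose into the finished emulsion, the pores may stay closed, and I would blame the cells for failing to cross solid walls.

So I will disperse particles and initiator in the monomers, then split the aqueous phase into thirds. I will shake in two, add PGPR at 2.5 wt% of monomer, diluted in an equal mass of the recipe's thiol, and shake in the last third before curing. The idea is that the particles anchor first and the remaining water makes new interface for the surfactant. I will shake by hand, since our centrifugal mixer may not emulsify this mixture.

Results differ between labs, and infiltration has not been demonstrated for this method. I will compare early, intermediate and final addition at one dose, look for windows on fracture surfaces, and check viability on unwashed foam before starting the migration assay.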